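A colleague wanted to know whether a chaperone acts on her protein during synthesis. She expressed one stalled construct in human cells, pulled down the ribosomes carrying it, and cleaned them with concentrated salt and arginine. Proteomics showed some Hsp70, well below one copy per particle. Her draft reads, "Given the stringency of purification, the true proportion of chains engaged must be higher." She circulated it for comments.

The sentence assumes that washing can only subtract binding. These conditions can also remove most small subunits, and ribosomal segments that lose their 40S contacts may then look like substrates. Possibly none of her Hsp70 is on the chain.

She should first normalise each protein's iBAQ abundance to the mean for 60S proteins. With the chain near one, a shortage of 40S proteins alongside eIF6 would show that she has largely isolated chain-bearing 60S particles.

One construct is also too few. She needs identically prepared lengths covering unfolded and folded states, because real engagement should generally change among them.

Above all, she needs crosslinking mass spectrometry, searched against everything in the particle. Direct chain contacts and length dependence would support engagement. Steady Hsp70 levels with links only to ribosomal proteins, such as the bridge protein eL24, should be reported as probable background, provided the chain gives other crosslinks.

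The exposure mechanism is inferred from narrow evidence, and missing links cannot exclude binding. Even so, she should drop "must be higher" for now.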